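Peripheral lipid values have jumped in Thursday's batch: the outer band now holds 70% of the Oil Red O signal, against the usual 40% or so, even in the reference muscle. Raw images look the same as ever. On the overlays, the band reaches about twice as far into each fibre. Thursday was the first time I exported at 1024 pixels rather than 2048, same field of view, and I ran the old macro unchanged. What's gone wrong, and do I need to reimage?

Your macro almost certainly defines the band in pixels. At 1024, each pixel is twice as wide, so the band reaches twice as deep and captures more signal. You don't need to reimage.

Re-export Thursday's originals at 2048 and rerun the macro. The reference muscle should return to about 40%. Don't upscale the 1024 files, because that won't restore lost detail. If only those survive, halve the band width and other pixel distances, and quarter any pixel area limits. Small droplets may be lost, so downsample the earlier batches to match before comparing.

To prevent a repeat, specify the band in micrometres and have the macro convert it using each image's pixel size, checking that the calibration survives export.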